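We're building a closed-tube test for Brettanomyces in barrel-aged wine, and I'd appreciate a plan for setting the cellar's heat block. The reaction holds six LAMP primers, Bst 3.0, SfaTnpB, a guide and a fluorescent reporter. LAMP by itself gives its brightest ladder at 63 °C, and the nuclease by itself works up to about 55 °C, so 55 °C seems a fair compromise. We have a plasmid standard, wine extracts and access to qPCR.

Plan on something nearer 48 °C. Treat 55 °C as a ceiling, since the assembled assay can amplify there and still stay dark. An active nuclease turns over many reporters, so protecting it is worth losing the ladder altogether.

Begin with seven temperatures, evenly spaced from 42 to 54 °C. Use the complete mix, with and without about 1,000 plasmid copies, and compare only the reporter signal gained over the blank.

Then feed the nuclease equal portions of heat-inactivated amplicon alone, with primers, with polymerase and with both. If the additions inhibit, try primers at one-third strength and the remaining LAMP reagents, including polymerase, at about 70%. Hold nuclease and reporter at 250 nM each and guide at 750 nM.

Take that mix through the cooler temperatures again, diluting template to a few copies per microlitre. Set the block wherever the lowest input is dependably detected in 40 minutes with negative blanks, widening the scan if an end point wins. Experience with this enzyme pair is limited, so finish by checking wine extracts and related yeasts against qPCR.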